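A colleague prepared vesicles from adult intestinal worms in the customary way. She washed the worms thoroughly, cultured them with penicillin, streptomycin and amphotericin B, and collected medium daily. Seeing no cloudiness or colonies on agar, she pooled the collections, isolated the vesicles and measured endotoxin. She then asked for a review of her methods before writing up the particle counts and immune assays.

The work was careful, but nothing in it rules out mycoplasma. Gut helminths can carry these wall-less bacteria through washing and that drug mixture. They usually leave medium clear and plates empty, and they make no lipopolysaccharide for an endotoxin test to find. Once concentrated alongside vesicles, they can be counted as particles and trigger immune cells through TLR2, so both of her readouts are open to doubt.

She should send any retained medium for mycoplasma PCR and state that its status is unknown until then. Further purification would not settle the matter.

Her next run needs two changes. Ciprofloxacin should join the existing drugs, at 10 µg/mL during all washes and 5 µg/mL on every day of culture. Each collection should also have a dedicated mycoplasma test, entering the pool only when that test and its plate are both negative.

Evidence for the doses is narrow, coming from one laboratory and one species. Parallel cultures lacking ciprofloxacin would let her judge its effect on contamination, worm motility and vesicle function.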